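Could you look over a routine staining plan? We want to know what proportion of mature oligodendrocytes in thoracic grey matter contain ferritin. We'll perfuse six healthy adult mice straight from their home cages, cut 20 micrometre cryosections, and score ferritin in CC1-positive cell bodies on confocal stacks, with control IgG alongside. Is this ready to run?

Your denominator rests on one marker, so I first asked whether you are taking it beyond the conditions in which it earned its name. That is where other populations can slip into a count. In stool from people with short bowel syndrome, for instance, genes used to flag a bile acid pathway turn up almost without its products, probably because other bacteria carry similar genes.

CC1 has such a setting. Within a day of spinal contusion, grey matter neurons near the lesion can become positive, and their proteins can be mistaken for an oligodendrocyte response. But that labelling requires injury, and your mice go directly from cage to perfusion. In uninjured grey matter, CC1 remains a usable oligodendrocyte marker. Run the plan as written, and report the ferritin-positive percentage of CC1-positive cells for each mouse.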